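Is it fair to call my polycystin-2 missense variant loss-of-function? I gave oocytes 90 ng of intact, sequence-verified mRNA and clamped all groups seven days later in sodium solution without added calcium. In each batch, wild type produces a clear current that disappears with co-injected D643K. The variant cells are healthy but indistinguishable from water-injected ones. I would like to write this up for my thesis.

Dismissing this flat trace as a timing artifact would throw away a real finding. That worry applies around days 3–5, when even 90 ng of wild-type polycystin-2 mRNA yields no detectable current. You recorded on day 7, and your matched wild type works, so the usual interpretation holds. Subtract the same-age water background, compare variant with wild type across batches, and report the difference with a confidence interval. Call it loss of function in oocytes, leaving open whether the defect lies in protein abundance, surface delivery or channel activity.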